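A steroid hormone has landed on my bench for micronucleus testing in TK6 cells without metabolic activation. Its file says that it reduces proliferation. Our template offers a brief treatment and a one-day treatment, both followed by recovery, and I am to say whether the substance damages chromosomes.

The template alone would leave me unsure of a negative. Oestradiol can look inactive after a day's treatment at cytotoxic concentrations, and time in clean medium does not make up for missing exposure. Alongside the shorter arms, I will treat for 48 hours, wash, and allow 23 hours in 4.5 µg/mL cytochalasin B, with matched controls. All three arms must be valid and negative before I clear the hormone under these conditions. Beyond oestradiol this is only a precaution, so I will see whether my own arms disagree.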